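A hasty reader would conclude that TDP43 must form droplets to splice RNA, since replacing the aromatic residues in its disordered segments impairs both. Yet two of those residues, both tryptophans, assist splicing separately. Replacing only the phenylalanines prevents droplets and largely spares splicing. Any broad alteration can charge one function with another's loss.

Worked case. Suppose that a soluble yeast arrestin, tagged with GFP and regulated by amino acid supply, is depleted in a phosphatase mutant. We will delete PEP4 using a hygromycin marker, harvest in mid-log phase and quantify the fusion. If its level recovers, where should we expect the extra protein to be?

This deletion, too, is a broad alteration that may remove more than intended. Vacuolar digestion corresponds to droplet formation, and normal nutrient signaling, possibly, to the overlooked tryptophans. If the signal to destroy the arrestin fades, protein could build up in the cytoplasm while the vacuole wrongly gets the credit.

Even near-complete rescue by pep4Δ can occur without evidence of vacuolar entry, so the location must be measured. With no narrower mutation in hand, image the cells with the vacuolar dye CMAC: a direct substrate should collect inside. In the mutant retaining Pep4, seek luminal fluorescence and free GFP near 27 kDa. Finally, run extracts with and without phosphatase treatment, and suspect an upstream effect if the rescued protein is less phosphorylated.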